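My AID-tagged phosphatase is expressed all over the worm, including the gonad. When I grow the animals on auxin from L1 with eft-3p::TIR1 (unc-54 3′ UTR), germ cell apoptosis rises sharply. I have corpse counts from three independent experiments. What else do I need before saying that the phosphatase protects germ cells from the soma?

Most people would add no-auxin and no-TIR1 controls, but their corpse counts cannot locate the effect. This driver can deplete germline protein too. Findings vary between labs, so check yours.

Measure phosphatase in marker-identified germ cells under your treatment. The fraction remaining is (test − background)/(reference − background), with untagged driver animals as background and tagged animals without TIR1 as reference. Then compare germline-only depletion (sun-1p) with intestinal (ges-1p) and sheath (lim-7p) depletion. Claim somatic action only if somatic depletion raises apoptosis while germline phosphatase is measurably preserved.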